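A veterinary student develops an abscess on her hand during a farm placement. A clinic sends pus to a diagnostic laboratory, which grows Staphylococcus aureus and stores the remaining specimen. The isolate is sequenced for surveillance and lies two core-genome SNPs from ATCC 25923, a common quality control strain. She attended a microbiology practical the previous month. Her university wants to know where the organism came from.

**Question 1. Does the sequence show that she was infected in class?**

No. There are three candidates: specimen contamination or mix-up, infection in a laboratory, and infection elsewhere, including from animals or the environment. It is tempting to expect any outside relative to have diverged, but descendants of a widely distributed control can circulate with core genomes indistinguishable from its stocks. That is known for Salmonella Typhimurium ATCC 14028. Evidence for other strains is thin, so circulation of this one must be checked.

**Question 2. What should the investigators do to tell the origins apart?**

They should begin with handling history, asking the teaching laboratory and every laboratory that processed the pus which strains they used and when. Contamination is unlikely where the strain is absent and more plausible after simultaneous manual handling.

They should then review the sources, dates and places of closely related genomes, verifying key entries with submitters. Independent recovery by laboratories that do not use ATCC 25923 would support circulation.

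After excluding contaminating DNA and sequencing controls, they should compare her isolate's whole assembly with the reference and those relatives. Engineered elements indicate laboratory origin, while newly acquired natural plasmids or prophages favour time outside. Having neither is uninformative.

Her interview should cover animals, food, laboratory work, classes, household contacts and biological waste transport. Finally, another laboratory should culture a fresh specimen if possible. Otherwise, the stored pus should be recultured. Recovering the strain again supports real infection, whereas resequencing the first isolate cannot rule out contamination during plating.

**Question 3. What should the university be told meanwhile?**

The isolate closely matches a control strain, and its source is unresolved. She has symptoms and a positive culture, so she remains a provisional case unless independent evidence indicates contamination. Similarity alone links her to neither the class nor another patient.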